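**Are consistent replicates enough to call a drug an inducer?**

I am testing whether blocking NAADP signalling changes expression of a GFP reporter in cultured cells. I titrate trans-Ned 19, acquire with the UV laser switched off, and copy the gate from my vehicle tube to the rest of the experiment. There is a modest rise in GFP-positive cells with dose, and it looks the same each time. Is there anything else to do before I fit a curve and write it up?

**Best answer**

Yes, you need a separate gate for every dose. Trans-Ned 19 is fluorescent and can show up in the GFP channel with the UV off. That signal would grow with dose and recur in every replicate, just as induction would. For scale, moving a normally distributed negative population up by one standard deviation turns 0.5% false positives into about 6%.

1. Give cells lacking GFP the vehicle and each drug concentration, handling and acquiring them like the reporter cells.
2. Check them for drug signal in every detector you use.
3. Take each negative sample's 99.5th percentile in the GFP channel as its cutoff.
4. Score reporter cells against the cutoff for their own dose, and fit your curve to those values.

Also put the vehicle gate on the treated negatives. If their apparent positive fraction rises as much as your reporter's did, background could explain everything. The evidence comes from a single lab, and there is no standard correction to borrow.

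Confirm any surviving increase with an independent readout and another antagonist, such as BZ194.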